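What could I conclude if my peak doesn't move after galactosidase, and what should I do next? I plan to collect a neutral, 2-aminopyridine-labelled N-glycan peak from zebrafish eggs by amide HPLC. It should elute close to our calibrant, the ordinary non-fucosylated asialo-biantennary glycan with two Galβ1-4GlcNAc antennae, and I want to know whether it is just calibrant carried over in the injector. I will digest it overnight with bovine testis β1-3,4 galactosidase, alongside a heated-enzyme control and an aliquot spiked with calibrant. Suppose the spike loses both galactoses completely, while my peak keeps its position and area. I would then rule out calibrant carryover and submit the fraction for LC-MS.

Carried-over calibrant would be chemically identical to the spike, with two terminal β1-4 galactoses available to the enzyme. Once collected in the same fraction, it could not resist a digestion that removed both galactoses from the added material. Complete conversion of the spike also shows that the enzyme works in this particular sample, which disposes of inhibition by residual solvent, unsuitable pH and insufficient incubation.

One way for the controls to pass and the inference to fail would be fresh carryover during analysis of the digest, placing undigested calibrant back at the original position. However, calibrant in the collected fraction would still have produced an earlier-eluting product, and the new contamination would have to replace the lost area almost exactly, matching the heated-enzyme control. Carryover normally declines over successive injections, so that coincidence is implausible. The retained area also argues against a mixture containing much calibrant, although a trace below the precision of integration remains possible.

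A shift too small to see is not a serious concern either. Amide columns readily resolve the loss of two hexoses, and the spike demonstrates that separation on this very system.

The greater risk lies in reading too much into resistance. An unmoved peak need not lack galactose. Fucose on an antennary GlcNAc can protect the neighbouring galactose, and capped or α-linked galactose would also survive. The peak could equally be an oligomannose or other glycan with similar retention, since amide chromatography mainly reflects size and hydrophilicity. These alternatives leave its structure open, but all of them are different from the calibrant. Mass and fragmentation data will narrow them more efficiently than further digests or blank injections, even if some linkages remain unresolved.

On the supposed result, the peak is a species with no galactose accessible to this enzyme under these conditions, and calibrant carryover can be ruled out as its explanation. Submit the fraction for LC-MS.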